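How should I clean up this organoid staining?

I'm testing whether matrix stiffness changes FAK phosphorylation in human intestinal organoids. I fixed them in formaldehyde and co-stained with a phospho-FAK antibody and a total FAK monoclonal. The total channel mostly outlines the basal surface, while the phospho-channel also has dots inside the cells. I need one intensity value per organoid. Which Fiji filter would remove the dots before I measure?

Keep them until you've tested them. A "total" antibody can miss a phosphorylated pool. In fixed developing mouse heart, V9131 and V4505 miss genuine cytoplasmic dots of vinculin pY822, perhaps through a conformational change.

That doesn't establish anything for FAK, so check whether your dots disappear in cells expressing only the non-phosphorylatable mutant. Phosphatase treatment plus another phospho-antibody is a weaker fallback. If they pass, outline cells using E-cadherin and report background-subtracted phospho-intensity over the whole cell area, dots included, without masking on or dividing by total FAK.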